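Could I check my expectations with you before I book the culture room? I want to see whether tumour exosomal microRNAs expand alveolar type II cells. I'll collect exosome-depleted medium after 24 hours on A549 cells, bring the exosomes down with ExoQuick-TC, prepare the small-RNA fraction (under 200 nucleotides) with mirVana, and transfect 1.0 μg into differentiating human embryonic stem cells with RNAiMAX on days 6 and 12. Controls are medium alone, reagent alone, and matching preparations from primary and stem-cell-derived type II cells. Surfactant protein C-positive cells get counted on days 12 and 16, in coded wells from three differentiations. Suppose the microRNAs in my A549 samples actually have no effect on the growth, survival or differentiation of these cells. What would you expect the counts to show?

If the microRNAs are inert, a higher count would need something else in the A549 preparation to be active. I wondered about exosomal messenger RNA, since a transcript for a growth-promoting protein would be transfected along with everything else. It would have to arrive intact and in quantity, though. Much of the messenger RNA in exosome preparations is already fragmented, and your size selection removes most of what is full length. Pieces under 200 nucleotides are very unlikely to yield a functional growth regulator, and any surviving trace of intact message would be spread across many different transcripts and decay within roughly a day or two. That is far too little to expand a population.

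Any stress from the lipid is shared with the reagent control, and the general effects of a microgram of small RNA are shared with both type II preparations. Those wells might all sit slightly below medium alone.

I'd expect surfactant protein C-positive counts to follow normal differentiation, with the A549 wells matching the transfected controls on days 12 and 16, within the scatter of your three differentiations.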